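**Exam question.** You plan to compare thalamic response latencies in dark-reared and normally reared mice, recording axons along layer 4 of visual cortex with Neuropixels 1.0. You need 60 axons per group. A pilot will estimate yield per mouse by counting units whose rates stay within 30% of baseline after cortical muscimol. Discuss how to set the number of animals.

**Model answer.** The animal count rests on a drug leaving a connected population alone. Blockers often reach such populations, and the extra effect is then attributed to the intended target. For example, prolonged inhibition in a cellular recycling assay can change spot counts even in mutants lacking the pathway, possibly by disturbing other processes.

Here, suppressed axons would pass for cortical neurons, perhaps because they lose feedback or carry presynaptic GABA-A receptors. The pilot would underestimate yield, demand too many mice and select an unrepresentative sample.

Thalamic axons can lose about 80% of their rate under cortical muscimol. Since the evidence across labs is mixed, the pilot should measure this in both rearing groups. Count units that go on firing among nearly silent cortical cells and whose averaged waveforms have a second peak lasting over 1 ms across more than 10 channels. Verify that thalamic tetrodotoxin (100 nL, 100 µM) silences them. Divide 60 by each group's confirmed yield per mouse, round up, and include enough mice to treat animals as replicates. Take the latencies of these confirmed axons from the period before muscimol.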